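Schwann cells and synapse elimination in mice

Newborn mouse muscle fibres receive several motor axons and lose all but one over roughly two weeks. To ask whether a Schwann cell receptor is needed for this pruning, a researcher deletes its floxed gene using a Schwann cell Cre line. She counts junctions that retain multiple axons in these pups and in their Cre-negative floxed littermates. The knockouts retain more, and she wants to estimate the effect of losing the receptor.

These groups differ in two ways, because only the knockouts carry Cre. A driver line can alter development through the protein it expresses, its insertion site or linked variants, and floxed littermates reveal none of this. In fly pupae, the glial driver repo-GAL4 can by itself stall dismantling at half or more of neuromuscular junctions. That figure does not transfer to mice, so each line needs its own measurement.

Breed Cre-positive pups without the floxed allele in the first cohort, alongside knockouts and floxed-only pups. Match their background and Cre copy number, score the same muscle at the same age, and check for general developmental delay. Then calculate:

Excess retention = knockout proportion − the higher of the two control proportions.

Obtain a confidence interval that accounts for junctions sharing a pup and pups sharing a litter. If Cre-only pups resemble the knockouts, the experiment has not shown a role for the receptor. A high baseline calls for backcrossing or an independent Cre line, because extra animals cannot widen the range left for detecting an effect.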